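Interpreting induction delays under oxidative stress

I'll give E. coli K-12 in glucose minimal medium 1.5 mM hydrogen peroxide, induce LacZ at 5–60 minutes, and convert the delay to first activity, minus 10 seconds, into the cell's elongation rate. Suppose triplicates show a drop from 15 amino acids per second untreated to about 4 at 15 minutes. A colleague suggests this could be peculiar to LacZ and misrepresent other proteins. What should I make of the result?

For the slowdown to be peculiar to LacZ, peroxide would have to act on something unusual in that gene or protein. LacZ uses the same polymerase, ribosomes and tRNAs as other proteins, and its roughly 1,000 codons average out local pauses. It is also compared with itself, so fixed sequence quirks largely cancel. The delay grows from about 77 to 260 seconds, far more than modest differences in codon usage should explain. Damage to some enzyme molecules would mainly reduce the signal's slope rather than postpone its onset.

Take the result as a general, roughly fourfold slowing of elongation on newly made messages at 15 minutes, with individual proteins varying somewhat around that figure.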